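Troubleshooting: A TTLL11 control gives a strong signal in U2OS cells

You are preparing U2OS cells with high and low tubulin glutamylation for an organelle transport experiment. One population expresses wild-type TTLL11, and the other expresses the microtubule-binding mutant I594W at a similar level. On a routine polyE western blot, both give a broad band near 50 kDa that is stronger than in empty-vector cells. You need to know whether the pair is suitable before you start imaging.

The broad band may contain more than tubulin. PolyE binds glutamate chains regardless of their carrier, and in HEK293T cells TTLL11 modifies an unidentified protein lying between α- and β-tubulin. I594W keeps modifying it despite losing much of its activity on tubulin. This is known from qualitative overexpression blots, so you must establish whether U2OS cells behave similarly.

Rerun less lysate on a 10% gel made with 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS of a suitable grade, such as Sigma L5750. Most importantly, overlay polyE with α- and β-tubulin antibody signals on the same membrane. Counting one band down from α can land you on the wrong protein.

Quantify each subunit while excluding anything between them. Normalise to total tubulin, subtract the empty-vector value and compare with wild type. Subtraction alone is insufficient because the extra signal is a TTLL11 product.

If I594W retains mainly a middle band, the pair does differ in tubulin glutamylation. If β itself stays strongly modified, the mutant is an unsuitable low control under your conditions.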